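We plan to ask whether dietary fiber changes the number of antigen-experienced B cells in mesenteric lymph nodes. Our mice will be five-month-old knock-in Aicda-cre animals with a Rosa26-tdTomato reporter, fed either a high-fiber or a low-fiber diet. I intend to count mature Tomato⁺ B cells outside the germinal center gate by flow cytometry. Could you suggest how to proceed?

First find out whether Tomato appears before maturity. In young, unimmunized BAC Aicda-cre/Rosa26-LacZ mice, splenic T2 and mature B cells are labeled about equally, so labeling alone doesn't demonstrate antigen experience. Your system differs, and results vary across labs. Compare splenic CD93⁺ T2, mature and germinal center labeling in about three unimmunized five-month-olds, gating against a Cre-negative littermate. Keep your count if T2 labeling is negligible and germinal centers label well. If it is substantial, require additional evidence, trying IgA or IgG first, and accept missing some experienced cells.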